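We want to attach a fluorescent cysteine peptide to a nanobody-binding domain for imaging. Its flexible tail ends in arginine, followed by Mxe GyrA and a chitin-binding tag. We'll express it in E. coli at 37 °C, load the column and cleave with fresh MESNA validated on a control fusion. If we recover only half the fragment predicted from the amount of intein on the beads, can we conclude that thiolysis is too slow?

Spoiled thiol would be the first suspect, but your control excludes it. The weakness is that you're counting a carrier and assuming that each one arrived with its cargo. When the connection is designed to be labile, some carriers arrive empty, and the shortfall gets charged to the wrong step.

Intein that has shed its fragment in the cell still binds chitin. Arg, like Lys and Gln, can lose 40–50% that way at your temperature, so even complete thiolysis could give your result. Longer incubation would recover nothing.

Run beads from before and after MESNA on a thiol-free gel, correcting band intensities for mass. Free intein beforehand indicates early cleavage, while fusion remaining afterward indicates incomplete thiolysis. If the loss is early, end the tail in glycine. It is a good first choice despite its low standing in the tables, as it can lose under about 10% and release well with 200 mM MESNA (strong HEPES buffer, pH 7.4, at least 12 hours at room temperature). Findings differ among groups, so repeat the gel on the new construct.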